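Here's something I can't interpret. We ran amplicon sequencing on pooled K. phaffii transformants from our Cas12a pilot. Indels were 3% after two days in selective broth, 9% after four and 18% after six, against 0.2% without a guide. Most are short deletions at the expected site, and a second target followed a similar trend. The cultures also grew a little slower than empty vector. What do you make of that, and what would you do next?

That looks like real but slow editing. Short deletions at the expected site, rising well above background at two targets, show that the system works. The slower growth fits repeated cutting or nuclease burden, and edited cells may gain ground by escaping cutting, so the rise isn't a pure editing rate.

Since both targets behave alike, I'd suspect something shared, in this order:

- Guide supply may be limiting. Check that the direct repeat matches your Cas12a, and try a strong Pol II promoter with flanking ribozymes.
- Too little nuclease may reach the nucleus. Check expression by western blot if it's tagged, then try another localisation signal or different codon optimisation. If your Cas12a is MAD7 with an SV40 signal, start here: replacing that with the K. phaffii Set7 signal usually improves editing greatly with human or E. coli codons, though it can fail with host codons. For other Cas12a enzymes, that swap is only a guess to test. A stronger promoter could worsen growth.
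- Temperature may be holding it back, particularly with AsCas12a. Use 30 °C if you've been growing cooler, or switch to LbCas12a.

Next, I'd compare the current plasmid with one guide variant and one nuclease variant at the same target, reading indels on days two and four. Include nuclease without a guide, since slow growth there points to protein burden.

Meanwhile, plate the day six culture and sequence 24 to 48 colonies. At 18%, you should get several mutants, about two thirds of them frameshifts. Restreak, cure the plasmid and resequence, because colonies can be mixed while cutting continues. If you only need a few knockouts, that may be enough.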